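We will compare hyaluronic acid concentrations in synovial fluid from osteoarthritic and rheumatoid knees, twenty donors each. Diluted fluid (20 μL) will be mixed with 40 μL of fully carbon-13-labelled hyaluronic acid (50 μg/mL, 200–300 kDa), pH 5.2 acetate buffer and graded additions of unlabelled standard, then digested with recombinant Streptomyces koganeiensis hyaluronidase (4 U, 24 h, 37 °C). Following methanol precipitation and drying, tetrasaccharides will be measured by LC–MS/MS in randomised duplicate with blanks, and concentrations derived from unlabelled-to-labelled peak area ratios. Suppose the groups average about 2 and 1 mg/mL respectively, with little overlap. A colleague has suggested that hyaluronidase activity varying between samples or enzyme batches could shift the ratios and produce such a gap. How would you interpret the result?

The obvious reading is that osteoarthritic fluid contains about twice as much hyaluronic acid as rheumatoid fluid.

Variable enzyme activity would undo this if it changed tetrasaccharide release from the native polymer without equally changing release from the labelled one. Here, however, the standard is itself polymeric hyaluronic acid, added before digestion. Both forms meet the same enzyme and any inhibitors in the same tube, so weaker digestion lowers both peaks and largely cancels in the ratio. Native chains may be longer than the 200–300 kDa standard, but they have the same cleavable bonds, and 24 hours of digestion leaves little room for starting length to matter. The graded additions also calibrate the response within the fluid itself. A spurious twofold gap would require a large, diagnosis-dependent preference for one form over the other, which is implausible here.

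The straightforward interpretation holds. Hyaluronic acid averages about 2 mg/mL in the osteoarthritic knees and 1 mg/mL in the rheumatoid knees, and enzyme variation does not credibly explain the difference.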